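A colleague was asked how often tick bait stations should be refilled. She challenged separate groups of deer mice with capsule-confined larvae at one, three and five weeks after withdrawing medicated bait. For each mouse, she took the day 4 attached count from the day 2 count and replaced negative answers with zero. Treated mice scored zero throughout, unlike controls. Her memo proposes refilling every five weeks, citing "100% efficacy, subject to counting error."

The interval is unsupported, and the caveat does not rescue the claim. Dead larvae stay attached, microscopy overlooks many feeders, and late arrivals cancel departures. Subtraction therefore hides the first survivors as the drug wears off, making protection seem to last longer. The memo can say only that there was no net detachment and that completed feeding went unmeasured.

She should repeat each time point with about ten treated and ten control mice, each carrying 40 larvae and caged alone over water. She should collect replete larvae twice daily from infestation through day 4, and longer if feeding continues. Efficacy is 100 × (C − T) / C, using mean replete counts per control (C) and treated (T) mouse. About eight weeks later, she should recalculate with molted nymphs.

All controls must yield replete larvae, and missing larvae should be compared between groups. Individual yields and plasma levels will help distinguish one underdosed mouse from protection fading generally. The resulting interval will still need field testing.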